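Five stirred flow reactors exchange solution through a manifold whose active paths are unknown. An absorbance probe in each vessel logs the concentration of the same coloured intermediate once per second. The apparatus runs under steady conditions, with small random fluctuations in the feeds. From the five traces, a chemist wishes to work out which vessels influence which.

Begin with mean-centred signals obeying x(t) = Σ_m A_m x(t−m) + noise. Fourier transformation at sampling rate fs gives A(f) = I − Σ_m A_m exp(−2πifm/fs). Partial directed coherence (PDC) from j to i, |A_ij(f)|²/Σ_k|A_kj(f)|², then vanishes for absent links.

Now let second-order kinetics make a few couplings quadratic. No A_m represents a square, so the fit may recruit other vessels as proxies. Phase shuffling destroys proxy relationships as well, so they can test as significant. This plausibly explains why PDC can become dense and wrong far beyond the quadratic links.

We therefore need a criterion free of linearity. For each vessel, repeatedly select the lagged variable adding most conditional mutual information about its future, stopping when gains are insignificant. With MI denoting mutual information, score each driver as MI(future; its selected lags | other selected lags)/MI(future; all selected lags). This is partial mutual information on mixed embedding (PMIME), and nonzero scores are links.

Compute both networks, distrusting all of PDC's if it is much denser and sharply different. PMIME can itself fail for frequency-specific coupling, so disagreement cannot prove nonlinearity. Reports are inconsistent, so verify both on simulated reactors with known connections.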